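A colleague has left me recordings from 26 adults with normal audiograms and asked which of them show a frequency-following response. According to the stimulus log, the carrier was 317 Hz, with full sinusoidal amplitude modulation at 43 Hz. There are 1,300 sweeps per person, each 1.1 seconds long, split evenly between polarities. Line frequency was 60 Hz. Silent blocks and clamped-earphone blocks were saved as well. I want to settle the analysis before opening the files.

My first instinct is to look at 317 Hz, but that covers only part of what these people heard. Modulation puts sidebands at 274 and 360 Hz. Each is 6 dB below the carrier in the sound, yet a listener's response can be stronger there, perhaps because of encoding differences or cancellation between neural generators. Someone could be phase locking to this tone and still fail a test at 317 Hz.

Can I use both sidebands? No, because 360 Hz is the sixth line harmonic. That leaves 274 and 317 Hz, and I'm committing to accepting either for all 26 people. The 43-Hz envelope response is a separate question.

For each person I'll make a time-domain average per polarity and take their difference, as the sum would erase both targets. A one-second steady segment holds whole cycles of each, so I'll transform that with no padding.

Next I'll divide the power in each target bin by the mean across ten bins below and ten above. Those neighborhoods, 264 to 284 Hz and 307 to 327 Hz, avoid line harmonics, envelope harmonics and each other. If the noise is flat there, the null distribution is F(2, 40). Splitting 0.05 between two targets gives 0.025 each, so a ratio above 4.05 at either one means a response.

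I still need to run the complete decision on 1,300 silent epochs per person to see how often it fires by chance. I'll inspect both frequencies in the clamped blocks, because leakage would carry the sideband too.

My table will show which frequencies passed, with 274 Hz alone treated as compatible with normal variation. There may be few such people or none. The evidence on them is slight, and a repeat recording would help show whether noise hid the carrier. Where both targets fail, I'll review noise and sweep count and put "not detected," without implying impairment.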